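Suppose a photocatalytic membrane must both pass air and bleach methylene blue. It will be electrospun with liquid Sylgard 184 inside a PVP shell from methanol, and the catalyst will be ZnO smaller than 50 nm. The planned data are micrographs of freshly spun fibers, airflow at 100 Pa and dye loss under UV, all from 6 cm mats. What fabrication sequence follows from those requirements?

Start with what each measurement sees. The micrographs show the PVP surface, whereas airflow depends on the spaces left between silicone fibers once the PVP is gone. Good images therefore cannot establish breathability.

With 5–16 wt% ZnO in the shell solids, the two disagree sharply. Smooth fibers become a practically airtight film after curing, UV and washing, and much of the catalyst is lost. My money is on constricted pores. I have two suspicions about how they might arise: undercured cores running together, or illuminated ZnO making cured fibers stick.

The catalyst is only needed in the finished membrane, so it can go on last, which retains more and generally spares the airflow. Spin without particles, collect at 100 °C, cure there for another 24 hours, and give three 5 mL ethanol rinses.

Dye bleaching then sets the dose near 14 wt%. Immerse each mat in 9.1 mL of 0.35 mg/mL ZnO in isopropanol under 365 nm light, at 5 mW/cm² for two hours. This loading more than halves strength and makes airflow less consistent, so screen every washed mat against several plain controls before running the dye test.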